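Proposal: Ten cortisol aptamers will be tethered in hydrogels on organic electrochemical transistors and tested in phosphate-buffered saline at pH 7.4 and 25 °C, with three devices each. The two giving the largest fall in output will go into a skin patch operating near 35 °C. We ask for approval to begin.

Review: Selection here rests on a consequence that binding needn't have, and such screens throw away real positives. Some amino-acid-activating enzymes look dead in an isotope exchange assay, probably because it requires their reaction to run backwards too.

Since cortisol is neutral, your additional requirement is probably a change in the aptamer's shape. A sequence already folded for binding at 25 °C would be rejected, though it might work on skin.

On this platform, temperature can silence a binding aptamer or flip its response, so please revise. Titrate at several controlled temperatures from 18 to 37 °C, including 35 °C, alongside a nonbinding strand. Accept reproducible rises as well as falls, and drop only sequences silent at every usable temperature. Take the patch's sign and calibration from measurements at 35 °C in its working medium.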